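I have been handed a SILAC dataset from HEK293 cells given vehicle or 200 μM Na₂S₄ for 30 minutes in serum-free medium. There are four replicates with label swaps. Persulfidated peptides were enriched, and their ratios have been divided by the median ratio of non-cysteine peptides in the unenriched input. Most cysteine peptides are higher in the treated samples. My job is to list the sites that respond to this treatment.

I should go ahead with the standard analysis and read the broad increase as induction. The half-hour exposure would concern me with NaSH or Na₂S, because sulfide cannot directly modify reduced thiols and a short pulse can leave almost all measured sites unmoved. Labs get mixed results with those salts, which can raise total persulfidation in some cells over 1 to 24 hours, and the reason is untested. Anyone using them should pilot them beside a polysulfide control.

These cells received Na₂S₄, however, which is itself a polysulfide. It reacts directly with thiols, so a rise at most sites is expected and I need no additional donor pilot.

I will keep the input normalization, remove peptides without cysteine, and retain those quantified in at least three replicates. After confirming that the label swaps agree, I will run a one-sample t-test on the log ratios and list sites up at least 1.3-fold with p ≤ 0.05. I will describe them as polysulfide-responsive sites and note that detection favors abundant proteins.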